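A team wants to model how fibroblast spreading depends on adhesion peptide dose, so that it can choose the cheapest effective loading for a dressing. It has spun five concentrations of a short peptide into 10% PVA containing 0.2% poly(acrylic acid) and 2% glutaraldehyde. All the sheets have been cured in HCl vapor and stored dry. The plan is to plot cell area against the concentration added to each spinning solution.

Soak the dry sheets in corrosive 1 M NaOH for 12 hours at room temperature before anything else, then wash with medium until its pH stays unchanged.

The reasoning starts from a balance: peptide remaining equals peptide added minus peptide leached. Curing does not stop leaching. With water or medium first, too little remains to help at any loading, so the curve flattens toward plain PVA. Base first limits the loss, allowing dose to matter. Treat peptide-free sheets identically.

Why base works is unknown, so verify retention with fluorescent peptide and pH-matched standards.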